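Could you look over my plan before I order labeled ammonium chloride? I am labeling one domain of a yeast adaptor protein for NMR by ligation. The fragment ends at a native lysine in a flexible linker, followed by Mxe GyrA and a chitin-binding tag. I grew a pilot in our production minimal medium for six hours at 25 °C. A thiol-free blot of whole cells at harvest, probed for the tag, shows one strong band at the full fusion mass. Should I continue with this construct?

Your blot reflects what happened during expression: any fusion hydrolyzed in the cells leaves a smaller, tagged intein band. Lysine junctions can lose almost half that way, which makes glycine a sensible starting choice, though findings vary among labs. You see only full-length fusion under production conditions, so keep the lysine, as the cleavage tables advise. Bind to chitin without thiols, then cleave with 200 mM MESNA at pH 7.4 for at least 12 hours at room temperature. Confirm the thioester mass and a small ligation, then order your isotope.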